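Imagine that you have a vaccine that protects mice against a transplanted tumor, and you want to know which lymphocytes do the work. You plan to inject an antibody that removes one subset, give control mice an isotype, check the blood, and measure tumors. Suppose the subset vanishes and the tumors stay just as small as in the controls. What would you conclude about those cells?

Notice that the antibody is going into the same animal as the tumor. You intend it to remove protective cells, but tumor size records everything it does. Losing those cells pushes growth up. If the antibody also pushes growth down, the two can cancel, and important cells will look useless.

There is a concrete reason to think about this. In vaccinated BALB/c mice, anti-CD4 appears to slow a bone marrow-homing line of MOPC315 myeloma. That is a plasma cell tumor, yet it appears to express CD4. Direct action is one possible explanation, and removal of regulatory T cells is another. How far this extends to other tumors, targets and strains isn't established, but you cannot clear your own tumor on lineage alone.

Won't your controls catch it? The isotype never binds the target, so it cannot imitate what binding does. The blood check tells you only that the host cells have gone.

So build in another comparison from the start. Challenge unvaccinated mice with your tumor, give some the depleting antibody and others the isotype, and follow them side by side on your planned schedule. Slower growth with the depleting antibody reveals an effect that could cover up lost protection. Bear in mind that these mice cannot show you an effect that only develops after vaccination.

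If growth is slower, first try a test that keeps antibody and tumor apart. Isolate T cells from vaccinated donors, divide them, and sort your subset out of one portion. Put each portion into separate naive mice, challenge them, and compare growth. Begin with a small pilot to see whether the approach works in your system.

When depletion clearly abolishes protection, accept that as informative. When protection holds or improves, write "role undetermined" until you have excluded an opposing effect of the antibody.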